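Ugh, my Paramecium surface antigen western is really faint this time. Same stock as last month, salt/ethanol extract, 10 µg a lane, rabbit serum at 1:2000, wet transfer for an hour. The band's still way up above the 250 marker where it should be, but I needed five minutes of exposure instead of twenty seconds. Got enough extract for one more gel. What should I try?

My best bet is poor transfer. An hour is marginal for a protein above 250 kDa, so a small change in buffer or temperature can cost you most of the signal. Next would be tired antibody or ECL, followed by less antigen in the extract.

Before using that last sample, Ponceau stain the faint membrane and Coomassie stain its gel if you still have it. The surface antigen should dominate a salt/ethanol extract, so 10 µg ought to be visible. A strong band left in the gel, or a weak 250 marker on the membrane, points to transfer. A good Ponceau band points to detection, in which case reprobe that membrane with a fresh serum aliquot, fresh secondary and new ECL. Keep azide out of the HRP step.

For the last gel, use 6% or a 3 to 8% Tris-acetate gradient. Transfer to 0.45 µm PVDF, prewetted in methanol, overnight at 30 V and 4 °C in fresh Tris-glycine buffer with 10% methanol and 0.05% SDS, which helps large proteins leave the gel. Mix the thawed extract well, and check with Ponceau before probing at 1:1000 overnight in the cold. Hold back a microliter or two to dot onto nitrocellulose first, since that tests extract and antibodies without any transfer.

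If the band is weak in both gel and membrane, suspect loss during extraction or storage, and make a fresh prep with protease inhibitors, frozen in single-use aliquots. If there's plenty of protein but fresh reagents barely detect it, and this extract came from a new culture, the cells may have switched serotype. Another surface antigen would run at much the same size. An immobilization test on live cells with your serum will tell you, and if most keep swimming, regrow from cells of the right serotype at last month's temperature and feeding schedule.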